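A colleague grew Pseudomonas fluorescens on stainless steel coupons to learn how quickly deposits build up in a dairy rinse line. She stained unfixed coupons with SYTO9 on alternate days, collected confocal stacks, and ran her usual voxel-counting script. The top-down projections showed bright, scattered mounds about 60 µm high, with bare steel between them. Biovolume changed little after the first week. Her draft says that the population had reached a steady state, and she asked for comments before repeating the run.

The flat curve is inconclusive as it stands. Her script assumes that each mound fluoresces throughout, but dye may label only the rim, and a shell looks solid in projection. The loss is greatest in the biggest mounds, so severalfold growth can pass for a steady state. Plenty of bare steel is no reassurance, since the cells are concentrated in those mounds.

She should first reopen the stacks from every sampling day and look at XZ and YZ sections through the largest mounds. Bright caps over dark centers would make her values lower bounds. She should then calculate foreground voxels × voxel volume ÷ imaged area, both before and after filling the outlines slice by slice. Both numbers belong in the report, because filling also takes in any real cavities.

Before the repeat, she should raise dye concentration or staining time on her oldest biofilm until the centers get no brighter, checking background on sterile steel. Neither stronger staining nor filling is a proven cure, and light attenuation can darken centers too.

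The essential addition is therefore an independent measurement. She should use coupons that can be split, image one half, and sonicate the other for about three minutes in filtered, dechlorinated water. After scraping, rinsing, and pooling the liquids, she should count total cells by flow cytometry with SYBR Green I, and intact cells with propidium iodide added. Intracellular ATP is total ATP minus ATP in a 0.1 µm filtrate. Each concentration, multiplied by pooled volume and divided by sampled area, gives an amount per area. Leftover clumps, sonication damage, and extracellular DNA can bias the counts.

If counts and ATP climb while the mounds look hollow, she should report continued growth and use the images to describe structure. If they also level off, her steady state has real support.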